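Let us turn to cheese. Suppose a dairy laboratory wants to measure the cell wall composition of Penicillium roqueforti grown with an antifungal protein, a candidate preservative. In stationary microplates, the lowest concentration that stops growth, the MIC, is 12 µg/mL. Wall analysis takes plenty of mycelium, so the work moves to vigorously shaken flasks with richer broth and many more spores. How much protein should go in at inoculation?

You might suggest a tenth of the MIC, trusting the extra food and spores for protection. Yet in such flasks a sixtieth can prevent growth entirely, and about half that dose can leave a twentieth of the normal harvest. We do not know why, or how widely this holds. So titrate under the exact conditions you will use, halving from MIC/16 to about MIC/1,000. Weigh each harvest against an untreated control and choose reproducible partial inhibition. Were your question about immediate responses, you would grow the mycelium first and treat it briefly.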